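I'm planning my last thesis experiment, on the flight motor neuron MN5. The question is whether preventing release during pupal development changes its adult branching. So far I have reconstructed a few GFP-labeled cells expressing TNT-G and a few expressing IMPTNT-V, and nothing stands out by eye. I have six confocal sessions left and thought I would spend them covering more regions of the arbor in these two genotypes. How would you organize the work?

Spend those sessions on a third genotype, even if you cover fewer regions. You need flies in which the same driver expresses GFP alone. IMPTNT-V can have a small branching effect of its own, perhaps because some toxin activity survives. Your present pair cannot distinguish two normal arbors from two similarly altered ones, however many cells you trace.

First, rear all three genotypes together on a common background. Keep IMPTNT-V, since it still controls for expressing the transgene.

Second, tally dendritic and presynaptic branch points separately. The toxin can add dendritic branches while reducing terminal ones, leaving the sum unchanged. If the left and right cells overlap, label just one.

Third, take each region's mean for GFP alone (R), inactivated toxin (I) and active toxin (T). Put confidence intervals on T − R, the overall change; I − R, the control's effect; and T − I, the further effect of active toxin. The last equals the first minus the second. Thus, if the control moved a quarter as far as the toxin, your original design would show only three quarters of the change.

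Fourth, read I − R before anything else. A nonsignificant difference is not enough to clear the control, because the interval must exclude any shift you would care about. If I falls between R and T, T − I may undersell the effect. If I and T move equally, you cannot choose between leftover activity and a nonspecific effect. Make sure, too, that dimmer GFP isn't hiding twigs in one genotype.

Finally, repeat with Kir2.1 before writing that activity shapes MN5. Tetanus toxin interferes with vesicle trafficking and could affect growth directly. Shibire shares that weakness.

The evidence against this control is thin, covering one cell type with no established cause, so only your own baseline can size the shift. Two groups can reveal a dramatic phenotype, but yours appears subtle at most.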